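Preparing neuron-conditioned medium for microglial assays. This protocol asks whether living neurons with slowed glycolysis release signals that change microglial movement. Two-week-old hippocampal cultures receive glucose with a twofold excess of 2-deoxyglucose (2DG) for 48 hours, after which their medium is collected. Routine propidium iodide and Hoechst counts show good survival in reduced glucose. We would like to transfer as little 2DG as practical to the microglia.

Most people would first dilute both sugars, keeping their ratio. However, less glucose can mean more neuronal death even with less 2DG, and the microglia would then be responding to leaked cell contents.

1. Compare glucose/2DG at 10/20, 5/10 and 2/4 mM for 48 hours in the actual collection volume. Glucose tolerated alone may be insufficient with a competitor, and small volumes run out sooner.
2. Pair each mixture with the same glucose plus mannitol in place of 2DG, to isolate the inhibitor's effect.
3. Divide propidium iodide-positive by Hoechst-positive nuclei in several independent preparations, because the safe boundary is uncertain.
4. Select a mixture with control-level death, probably 10/20 mM. If cells die, try raising glucose, since further dilution is likely to worsen survival.
5. Check survival through 72 hours and reduced NADH/NAD+ at about two hours, to establish both a safety margin and inhibition.
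6. Handle carryover after collection. Add matching 2DG to control conditioned medium, and balance the mannitol, so that direct drug effects are not mistaken for neuronal signals.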